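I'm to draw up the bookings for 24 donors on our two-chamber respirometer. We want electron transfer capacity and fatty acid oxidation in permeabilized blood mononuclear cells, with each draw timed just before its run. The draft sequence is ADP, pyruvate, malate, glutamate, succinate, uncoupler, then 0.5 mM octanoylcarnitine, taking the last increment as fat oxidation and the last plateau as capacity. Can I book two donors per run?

Cells ageing in a queue would be the usual objection, but the timed draws deal with that.

Sharing a run depends on one addition doing two jobs: revealing its own contribution and completing a maximum. If an addition inhibits, both numbers go wrong together, and more donors won't average out the bias.

Octanoylcarnitine at this dose can do just that to uncoupled mononuclear cells, though nobody knows why or by how much. I'd understate capacity, and might mistake a negative increment for defective fat oxidation. Such a late addition can't measure that capacity anyway.

I'll book 24 runs, then, with both chambers for each donor. One measures electron transfer capacity without octanoylcarnitine. The other stays coupled and gets ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, with the low-malate flux subtracted. I'll only consider halving the bookings if a few paired runs show that early addition, followed by the remaining substrates and uncoupler, matches the octanoylcarnitine-free rate.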